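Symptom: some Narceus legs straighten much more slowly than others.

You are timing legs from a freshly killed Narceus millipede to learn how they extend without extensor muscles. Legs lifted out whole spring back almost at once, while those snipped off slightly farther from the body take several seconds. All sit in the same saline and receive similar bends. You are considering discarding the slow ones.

Keep them, and check whether they lack the coxa. This narrow basal segment can apparently trap hemolymph, letting a detached leg pressurize itself when flexed. Your fast legs may therefore still be hydraulic.

Time one, take off its coxa, and time it again. Then cut out a single joint with half a segment open on each side. Marked slowing followed by a motionless joint suggests mainly local pressure, whereas brisk reopening indicates elasticity. This diagnosis remains tentative because cuts also injure tissue. Verify it with torque measurements at known pressures.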